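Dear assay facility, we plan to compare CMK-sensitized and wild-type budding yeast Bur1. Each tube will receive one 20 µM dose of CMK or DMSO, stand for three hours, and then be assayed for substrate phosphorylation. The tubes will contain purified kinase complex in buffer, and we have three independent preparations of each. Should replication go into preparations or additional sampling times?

A single late reading can hide a difference that has since closed, as when a weak T cell receptor catches up with a strong one overnight. For covalent inhibition to wear off, however, something must restore active enzyme. Yeast in liquid can recover from CMK within about a cell cycle, probably by making kinase as free drug runs down. That is why cells are tested on 10 µM CMK agar, or blotted at 15 minutes. Reports of recovery are mixed, so check it in any later work with cultures.

Your tubes contain purified protein and cannot make replacements. Kinase that has reacted stays inactivated. Keep the three-hour endpoint and put your effort into all three preparations, with duplicate tubes. Express each activity relative to its own DMSO control, and treat preparations as the independent replicates.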